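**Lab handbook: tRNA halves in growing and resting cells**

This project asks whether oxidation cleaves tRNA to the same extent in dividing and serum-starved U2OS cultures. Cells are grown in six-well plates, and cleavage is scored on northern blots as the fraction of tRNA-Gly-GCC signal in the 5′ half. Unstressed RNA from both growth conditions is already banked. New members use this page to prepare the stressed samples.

1. **Incubate cultures for two hours in 100 µM menadione.** It releases RNases from their inhibitor RNH1 and also suppresses the ligase RTCB through oxidation. Together these events give a strong band.
2. **Do not substitute arsenite or hydrogen peroxide.** Arsenite causes only RNase release, and the antioxidant N-acetylcysteine (NAC) fails to block it, so any difference between cultures might be unrelated to oxidation. Peroxide causes only RTCB suppression and leaves little to measure.
3. **Include vehicle, 5 mM NAC, and NAC-plus-menadione wells for each growth condition.** NAC should return the halves to baseline, which links them to oxidation.
4. **Back this up with a non-thiol antioxidant.** NAC might otherwise appear protective merely by reacting with the drug.
5. **Probe for precursor tRNA-Tyr fragments as well as halves.** These report RTCB inhibition and help show which event is missing when a culture responds weakly.
6. **Try one plate per growth condition first.** Published findings do not all agree, so make sure that induction and rescue hold in our cells before collecting the full series.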